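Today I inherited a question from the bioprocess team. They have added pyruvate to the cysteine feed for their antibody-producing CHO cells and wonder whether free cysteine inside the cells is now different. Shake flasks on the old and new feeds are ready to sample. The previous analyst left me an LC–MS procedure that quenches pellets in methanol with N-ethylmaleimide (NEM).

That quench would release cysteine reversibly tied up by pyruvate, so the feeds might appear alike even if the free pool had shrunk. I will leave NEM out, extract with 80% methanol, and compare the irreversible cysteine–triose phosphate conjugates 1DC and 3GC, normalised to cell volume and labelled standards. They record cysteine that was free to react before harvest. I must check that triose phosphates and export match between feeds. Since these relative surrogates have little validation beyond cancer lines, I will first confirm that they track cysteine supply in our cells.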